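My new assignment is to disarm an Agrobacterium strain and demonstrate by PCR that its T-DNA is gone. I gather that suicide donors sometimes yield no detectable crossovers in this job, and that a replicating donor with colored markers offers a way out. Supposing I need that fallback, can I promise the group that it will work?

I can't promise that for just any strain. The failure and the rescue are both known for the Chry5 T-DNA, whereas ordinary exchange works for K599. The workaround also hasn't been shown to outperform an optimized suicide donor. Its success might come from extra time to recombine or simply from easier detection.

What I need most is to diagnose a stall early, since stronger counterselection won't create a first crossover. I'll plate cells given no DNA, my donor, and a replicating plasmid with matching resistance. Growth without DNA means changing the marker. Few colonies with the replicating control means improving delivery. Junction PCR on donor colonies will tell me whether I have integrants to carry forward normally.

The fallback would have spectinomycin resistance and GFP between the arms, with sacB and a red marker on the backbone. I'd look for green, non-red colonies on spectinomycin and sucrose, then verify them by PCR.

I'll present it as our best bet when the controls are good and integrants are absent, and switch at that point.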